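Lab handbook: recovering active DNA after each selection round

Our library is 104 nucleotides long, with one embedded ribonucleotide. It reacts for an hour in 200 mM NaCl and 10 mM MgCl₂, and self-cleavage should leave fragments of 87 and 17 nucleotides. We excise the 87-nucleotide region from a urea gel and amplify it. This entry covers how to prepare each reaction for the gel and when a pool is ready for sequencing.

Never just add loading buffer. Carried-over cations let some intact guanine-rich strands fold even in urea, run with the product and take over the pool.

1. Add EDTA to 20 mM. This binds the magnesium and limits RNA hydrolysis during heating.
2. Ethanol-precipitate and wash with 70% ethanol, because EDTA leaves sodium free to support folding.
3. Dissolve in 7 M urea with EDTA. Add no salt, since potassium, ammonium and lithium also support folding.
4. With the gel ready, heat at 90 °C for five minutes and **load immediately**. Folds can return within minutes of cooling, and a warm gel may not melt them.
5. When a product band first appears, elute some, heat it without salt and rerun it at once beside markers. Anything returning to 104 nucleotides was never cut.
6. Before sequencing, look for the 17-nucleotide fragment, ideally with its own label. Enrichment and magnesium dependence also fit folding.

How often this happens is unknown, so check every selection. If intact strands dominate the band, restart from an early pool using steps 1–4.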